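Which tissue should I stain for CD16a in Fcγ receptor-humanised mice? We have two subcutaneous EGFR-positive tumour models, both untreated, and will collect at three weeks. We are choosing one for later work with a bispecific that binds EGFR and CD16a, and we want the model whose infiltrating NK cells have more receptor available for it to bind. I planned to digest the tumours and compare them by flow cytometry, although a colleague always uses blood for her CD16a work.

Stain the tumours, as you planned, and compare surface CD16a on their NK cells directly.

Blood is preferable when the aim is to prove that a shedding blocker works alongside an opsonising antibody. In that setting, tumour staining can fall despite effective blockade, probably because synthesis and internalisation also affect it, so it cannot be read as a measure of cleavage. Your mice are untreated, and you want to know how much receptor is available in the tumour. Whatever processes set that amount, the amount itself is your answer, and blood cannot supply it.

I would do the following.

1. Harvest both models at comparable tumour sizes, using roughly 7–10 mice each as a starting point. Process animals from both on each day.
2. Weigh the tumours and dissociate them with the same brief protocol. Check that the procedure spares CD16a by putting splenocytes through it and comparing them with an undigested aliquot.
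3. Wash and stain promptly in the cold with a viability dye, CD45, CD3, NK1.1, myeloid markers and an anti-human CD16 antibody. Add counting beads before acquisition.
4. Gate live CD45⁺CD3⁻NK1.1⁺ singlets and exclude myeloid cells. Keep CD16 out of the NK definition so that negative cells remain in the denominator.
5. Set the threshold with a fluorescence-minus-one control made from tumour digest, since its background differs from that of blood.
6. For each mouse, report 100 × CD16a⁺ NK cells / all NK cells, the median CD16a intensity, and the number of CD16a⁺ NK cells per gram. Keep instrument settings constant throughout.
7. Compare the models with the mouse as the unit of analysis.

Choose the model with more receptor-bearing NK cells and stronger staining, provided its EGFR expression is adequate. If one model stains weakly and your digestion control is sound, you can conclude that its NK cells offer less CD16a for your bispecific to bind.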